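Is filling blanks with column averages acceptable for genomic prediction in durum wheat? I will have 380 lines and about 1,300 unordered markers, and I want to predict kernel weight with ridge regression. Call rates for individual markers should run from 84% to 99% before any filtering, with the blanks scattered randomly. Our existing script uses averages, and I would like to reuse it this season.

Use the averages and keep your script. Your worst marker will be missing 16% of its calls, and up to about 20% per marker, multivariate imputers add little to prediction.

Mean filling falls behind when a cereal panel has many markers with much larger gaps. There you would keep markers up to about 70% missing and use random forest, even if it restored masked calls poorly, because its advantage is greatest under heavy missingness. Your call rates are quoted before filtering, so you have no discarded pool of sparse markers to rescue either.

Code the genotypes as allele counts. For each marker, add up the observed values, divide by the number of lines called, and put that number in its blanks. Leave it fractional, and do not involve kernel weight in the filling. Center the columns, fit ridge regression, and estimate accuracy with your normal cross-validation before predicting the candidates.

Hours or days spent growing forests would buy you very little here, so go ahead with all 1,300 markers and mean filling.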